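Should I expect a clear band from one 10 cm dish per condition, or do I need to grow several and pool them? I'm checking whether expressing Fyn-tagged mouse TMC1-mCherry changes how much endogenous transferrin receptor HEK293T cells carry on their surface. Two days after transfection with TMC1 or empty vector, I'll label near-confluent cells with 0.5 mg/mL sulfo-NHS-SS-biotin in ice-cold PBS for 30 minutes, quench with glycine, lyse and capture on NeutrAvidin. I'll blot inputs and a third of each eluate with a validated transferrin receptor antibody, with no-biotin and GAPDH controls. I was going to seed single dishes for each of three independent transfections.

A near-confluent 10 cm dish holds roughly ten million HEK293T cells or more, and proliferating lines typically carry on the order of a hundred thousand transferrin receptors on each cell's surface. That makes about a trillion molecules, or around 150 ng of a 95 kDa protein. If labeling, capture and elution together recovered only 10%, a third of the eluate would still contain about 5 ng. A good antibody can detect a fraction of a nanogram, leaving room for this estimate to be several times too generous.

The reagent will not be limiting. At 0.5 mg/mL it is about 0.8 mM, so a few milliliters supply micromoles, far more than the accessible surface amines, and hydrolysis in cold PBS is slow enough to leave plenty active for 30 minutes. The captured surface protein should be in the tens of micrograms, within the capacity of an ordinary portion of NeutrAvidin resin. HEK293T cells do detach during cold washes, but losing even half would leave nanograms in the lane.

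Much of the receptor sits in endosomes, and at 37°C it cycles through the surface within minutes, which could blur the measurement. Labeling on ice essentially stops that traffic, the charged reagent stays outside intact cells, and glycine quenches it before lysis. Your GAPDH and no-biotin controls already cover leaky cells and nonspecific binding. Incomplete transfection would dilute any TMC1 effect, but these cells usually transfect well, and the endogenous receptor is present either way. Pooling would not change the transfected fraction or add independent replicates.

You should expect a clear band. Seed one dish per condition for each of your three transfections, as planned.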